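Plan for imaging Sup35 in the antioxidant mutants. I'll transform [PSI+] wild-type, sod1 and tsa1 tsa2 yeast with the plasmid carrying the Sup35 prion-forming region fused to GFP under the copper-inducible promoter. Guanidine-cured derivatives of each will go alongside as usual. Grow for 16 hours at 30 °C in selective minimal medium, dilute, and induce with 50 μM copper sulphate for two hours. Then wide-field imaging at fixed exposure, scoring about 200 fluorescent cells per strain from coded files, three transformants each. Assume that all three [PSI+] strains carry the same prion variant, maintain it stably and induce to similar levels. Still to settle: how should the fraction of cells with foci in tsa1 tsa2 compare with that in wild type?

The fraction should be about the same in tsa1 tsa2 as in wild type, with foci in most fluorescent cells of both. The same goes for sod1.

The fusion reports existing prion aggregates by joining them. Nearly every cell in a stable [PSI+] culture already contains seeds, so two hours of induction should be enough to decorate them. With the same variant and similar expression, the mutant has little room to score higher. Any increase in new prion formation under oxidative stress adds nothing to the count in cells that are already positive.

Could the GFP fusion clump simply because the mutant has more damaged protein? GFP is a stable, soluble protein and the induction is short, so I expect little of that. It would also have to affect many otherwise diffuse cells to shift the comparison, and it would show up in the cured tsa1 tsa2 strain already included. The cured strains should show diffuse cytoplasmic fluorescence, with at most occasional foci.

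I'll go ahead as planned and report the percentage with foci for each transformant.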